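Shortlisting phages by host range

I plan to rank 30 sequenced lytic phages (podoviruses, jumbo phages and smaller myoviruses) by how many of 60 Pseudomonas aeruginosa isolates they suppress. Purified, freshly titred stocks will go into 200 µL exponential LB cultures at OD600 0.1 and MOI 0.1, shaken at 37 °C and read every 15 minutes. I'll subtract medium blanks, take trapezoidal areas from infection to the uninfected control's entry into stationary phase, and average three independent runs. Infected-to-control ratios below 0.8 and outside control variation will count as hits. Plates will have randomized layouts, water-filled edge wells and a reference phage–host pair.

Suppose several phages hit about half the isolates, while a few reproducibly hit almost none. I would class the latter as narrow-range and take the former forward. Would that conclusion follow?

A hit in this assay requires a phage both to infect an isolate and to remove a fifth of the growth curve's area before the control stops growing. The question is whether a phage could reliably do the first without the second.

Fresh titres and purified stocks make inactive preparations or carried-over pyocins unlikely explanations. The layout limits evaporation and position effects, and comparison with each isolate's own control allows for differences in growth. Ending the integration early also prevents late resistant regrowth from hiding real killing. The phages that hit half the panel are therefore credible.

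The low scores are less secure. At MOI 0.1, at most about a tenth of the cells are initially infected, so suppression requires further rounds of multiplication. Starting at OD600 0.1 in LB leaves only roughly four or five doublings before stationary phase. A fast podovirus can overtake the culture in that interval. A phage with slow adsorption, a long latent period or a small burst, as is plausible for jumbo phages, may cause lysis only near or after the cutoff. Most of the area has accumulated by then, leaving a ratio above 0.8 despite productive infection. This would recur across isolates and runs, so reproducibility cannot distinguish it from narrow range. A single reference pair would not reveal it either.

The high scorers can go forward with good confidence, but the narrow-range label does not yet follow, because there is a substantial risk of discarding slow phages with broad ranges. What measurement would give a slow phage time to show itself? Plating could miss it again, since jumbo phages often plaque poorly. The direct remedy is to follow the same liquid cultures well into stationary phase.

Set up the wells as planned, with 200 µL at OD600 0.1 and MOI 0.1, and read every 15 minutes for 24 hours. Subtract the blanks, integrate from 0 to 24 hours for every pair, and divide by the same isolate's control area over that period. Count ratios below 0.8 and outside control variation as hits. A culture that tracks its control to a plateau at 10 hours and then largely clears by 14 would now lose about half its area, where the original window would register nothing. Fast killers should still score despite regrowth, because delaying that same curve by 10 hours also removes about half.

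Then record speed separately, as the first time the cumulative area ratio falls below 0.8. Rank all 30 phages by their 24-hour hit counts, and keep broad late lysers on the shortlist.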